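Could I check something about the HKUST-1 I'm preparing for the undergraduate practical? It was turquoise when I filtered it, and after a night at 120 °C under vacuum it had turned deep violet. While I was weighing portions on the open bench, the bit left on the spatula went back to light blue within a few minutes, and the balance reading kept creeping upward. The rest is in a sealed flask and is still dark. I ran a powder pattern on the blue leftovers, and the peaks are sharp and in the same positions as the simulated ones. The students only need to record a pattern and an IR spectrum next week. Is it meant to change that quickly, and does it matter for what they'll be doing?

Yes, it is meant to change that quickly, and your sample sounds fine. Heating under vacuum removes water from the copper sites, giving the deep violet color. In room air, water binds again within minutes and then fills the pores, which explains both the return to blue and the creeping balance reading. Sharp peaks in the right positions show that the framework survived.

It won't matter for the practical. The students can record both measurements on the blue form in open air. Their IR spectra will show a broad water band around 3400 cm⁻¹ alongside the carboxylate bands, and the relative intensities of the low angle diffraction peaks may differ from the simulation because of water in the pores. Your weighed portions will include some water, which only matters if they calculate a yield or an uptake.

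Keep the stock sealed until next week, ideally in a desiccator, because days to weeks in humid air can slowly degrade it. Put the portions in capped vials too, and there is no need to reactivate any that turn blue.

It is worth saving some of the violet powder for the class. Tip a little onto a watch glass on a balance, and they can watch the color change as the mass climbs.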